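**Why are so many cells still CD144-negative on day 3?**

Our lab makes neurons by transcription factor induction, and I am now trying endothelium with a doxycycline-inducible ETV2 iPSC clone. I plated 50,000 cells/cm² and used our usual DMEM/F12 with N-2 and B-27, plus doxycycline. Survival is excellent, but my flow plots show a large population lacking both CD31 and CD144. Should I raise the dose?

**Accepted answer**

Mixed populations like this can arise when ETV2 switches on in a medium that supports conversion poorly. Insulin reduces endothelial purity, and both N-2 and standard B-27 supply it, so remove them before increasing doxycycline.

Plate 100,000–300,000 cells/cm² to get near confluence overnight, then use plain DMEM/F12 with just 1 µg/mL doxycycline for three days. Survival will look worse, but you can rebuild numbers in endothelial medium afterward. Reports across labs are inconsistent, so test your clone with and without the supplements and compare the CD31+CD144+ fractions.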